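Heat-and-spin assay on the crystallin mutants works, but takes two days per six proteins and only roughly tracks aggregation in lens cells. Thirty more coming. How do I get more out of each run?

Move it into PCR plates and drop any gels. Heat 50 µL samples at about 0.5 mg/mL in a gradient thermocycler, spin at 3,000 to 4,000 g for 30 minutes, and read the supernatants by Bradford. Use your existing mutants to pick two discriminating temperatures, then run all thirty in triplicate, with wild type on every plate and unheated samples for reference. If you have a heated plate reader, turbidity at 360 nm gives lag times and rates without spinning.

Rough agreement with cells is expected, since strong heating mostly reports unfolding, while cells add chaperones and crowding. Crowding favors aggregation and may expose mutants that look normal in dilute buffer. Before screening, check whether a longer incubation at 37 to 45°C, with and without 30% (w/v) Ficoll 70, ranks your known mutants better. Ficoll slows pelleting, so use turbidity or dilute before spinning. Take a few heat-stable mutants into cells too, because some cataract variants fold normally but are poorly soluble.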